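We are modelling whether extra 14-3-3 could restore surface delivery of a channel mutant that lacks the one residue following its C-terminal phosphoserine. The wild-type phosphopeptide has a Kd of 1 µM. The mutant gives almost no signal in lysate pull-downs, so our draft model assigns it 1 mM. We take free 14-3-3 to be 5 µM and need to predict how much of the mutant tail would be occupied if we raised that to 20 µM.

The prediction follows from the two events that produce a pull-down signal. A tail must carry phosphate, with probability f, and must then bind partner at concentration P, with probability P/(Kd + P). Occupancy is therefore approximately f × P/(Kd + P). A faint band reflects this product and cannot fix Kd, because the deleted residue can matter to the kinase too.

Replace 1 mM with about 3 to 25 times the parent value, or 3 to 25 µM. Taking 10 µM for illustration, occupancy is f × 5/15 initially and f × 20/30 after the increase. It doubles from a third of f to two thirds of f, and can never exceed f. If f were 0.3, occupancy would rise from 10% to 20%, with phosphorylation setting the ceiling. Your draft predicts at most 2% and blames affinity entirely.

The multiplier is only a starting guess from few tails, so titrate the synthetic mutant phosphopeptide. Measure f on phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls at both 14-3-3 levels, since binding may protect the phosphate.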